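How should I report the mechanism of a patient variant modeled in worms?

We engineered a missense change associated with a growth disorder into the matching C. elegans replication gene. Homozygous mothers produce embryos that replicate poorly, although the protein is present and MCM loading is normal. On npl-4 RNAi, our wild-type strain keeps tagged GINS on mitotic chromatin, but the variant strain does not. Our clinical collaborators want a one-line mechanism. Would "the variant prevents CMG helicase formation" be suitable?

Image GINS immediately after meiosis II, without npl-4 RNAi, before you send that sentence. A variant that lets CMG form but leaves it inactive could give the same mitotic picture, as depletion of the activator SLD-2 does. Inactive CMG may be less stable, though that explanation is unproven.

Add a histone marker, find the maternal chromosomes beside the polar body, and record until they decondense. DNA unwinding normally loosens them quickly. Either fault prolongs their compact state, which lets you judge whether GINS is enriched over the surrounding nucleoplasm. Calibrate timing and enrichment with untreated wild type, dnsn-1 RNAi (assembly fails) and an mcm-10 deletion (activation lags).

If decondensation is slow and GINS enters the nucleus normally but stays off the chromosomes, your sentence is supported in the worm. If decondensation is slow and GINS lingers on them, verify that CDC-45 accompanies it and report a probable activation defect. A strong activation block should also leave TIM-1 unrecruited and RPA foci scarce. Even an assembly result would not exclude a second, later job for the protein.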